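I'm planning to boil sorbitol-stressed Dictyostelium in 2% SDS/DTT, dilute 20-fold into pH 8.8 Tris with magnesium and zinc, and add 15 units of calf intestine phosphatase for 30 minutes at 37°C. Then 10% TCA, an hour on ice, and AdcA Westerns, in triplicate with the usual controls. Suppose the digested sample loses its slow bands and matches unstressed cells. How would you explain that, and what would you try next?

My first thought is that the slow bands are phosphorylated AdcA, but I want to check whether the handling alone could erase them. Stripping phosphate from serine or threonine by alkali takes something like 0.1 to 1 M hydroxide. At pH 8.8 I have roughly ten thousand times less, or lower still, for only 30 minutes. Cold TCA also preserves serine, threonine and tyrosine phosphates. Phosphohistidine is acid-labile, but it is an unlikely source of these bands, and the usual no-enzyme sample would expose any such loss.

I also wonder whether the enzyme can keep up. Dilution leaves 0.1% SDS and probably a few millimolar DTT, which may reduce activity despite the added metals. However, 15 units nominally turns over about 15 micromoles of small substrate per minute, against roughly nanomoles of protein-bound phosphate. Even a thousandfold slowdown leaves ample capacity. Boiling in SDS should meanwhile have disabled the cells' own phosphatases and proteases, and a return to the normal full-length band argues against degradation.

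With the shift retained in the mock digest, I would conclude that sorbitol induces AdcA phosphorylation, probably at several sites given the multiple bands. I would confirm that phosphate or EDTA blocks the collapse, then follow stress and recovery on Phos-tag gels. Next I would immunoprecipitate AdcA from stressed and unstressed cells, map the sites by mass spectrometry, and test nonphosphorylatable substitutions for loss of the shift and for effects on localization and osmotic recovery.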